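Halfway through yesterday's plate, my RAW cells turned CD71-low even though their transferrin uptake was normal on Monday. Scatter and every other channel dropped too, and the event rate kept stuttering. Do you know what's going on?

This is almost certainly a fluidics problem, most likely a partial clog. Losing CD71 wouldn't pull down scatter and every other channel or make the event rate stutter, but disturbed flow does all three by shifting the cells' position and timing through the lasers. RAW cells clump and settle readily while a plate waits, so there's no reason to doubt Monday's transferrin result.

The next possibility is air, from a bubble in the flow cell or the sampler drawing a well dry. Low sheath, a loose tank seal or a full waste tank can also upset the pressure partway through a run.

Plot scatter and CD71 against time for the wells around the change. An abrupt drop coinciding with the erratic event rate confirms an acquisition fault. Trouble only at the end of each well suggests you ran out of sample, while trouble that persists across wells suggests a clog or trapped bubble.

Before running again, check the tanks, bleed the sheath filter and prime twice if your instrument allows it. If that fixes it, air was the likely culprit. Otherwise, run 10% bleach or the approved cleaner for ten minutes, followed by water for ten. Confirm with QC beads and then a leftover early well, if you have one. If the beads remain dim or broad, ask the core to check the probe, pressure and laser delays, and mention yesterday's problem either way.

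Keep the wells acquired before the drop if their time traces are stable, and exclude the affected ones, since rescaling won't rescue them. Fixed leftovers can be rerun, but I'd restain fresh cells otherwise, with controls alongside.

Next time, filter through 40 µm mesh just before loading, use buffer with 2 mM EDTA at about one million cells per ml, and enable mixing with some spare volume per well. Spread conditions across the plate so another clog can't take out a whole group.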